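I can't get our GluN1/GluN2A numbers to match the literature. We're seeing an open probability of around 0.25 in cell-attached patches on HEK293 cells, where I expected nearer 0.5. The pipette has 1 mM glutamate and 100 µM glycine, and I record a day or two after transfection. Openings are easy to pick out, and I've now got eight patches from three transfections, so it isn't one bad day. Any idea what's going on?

The likeliest explanation is inhibition by protons and trace zinc. Values near 0.5 typically come from recordings at pH 8.0 with a chelator and no added divalents. GluN2A receptors are inhibited by nanomolar zinc, which ordinary salts supply as a contaminant, and are already partly inhibited by protons at pH 7.4. Together these could account for your twofold gap. Your agonist concentrations are saturating, so raising them won't help.

Try a pipette solution of 150 mM NaCl, 2.5 mM KCl, 1 mM EDTA and 10 mM HEPBS, adjusted to pH 8.0 with NaOH after adding your agonists. Leave out calcium and magnesium, which cause inactivation and block, respectively, and hold the pipette at about +100 mV. Alternate this with your current solution on cells from the same transfection. Three or four patches each should begin to show whether that is the answer.

If you already use those conditions, look at how open probability was calculated. A whole-record value includes desensitized closures lasting seconds and can be far below a within-cluster value. You can check this today by reanalyzing your eight patches with the paper's definition and critical closed time. Compare mean open times too, at a matched dead time. Shorter openings point toward zinc, protons or magnesium, whereas normal openings with more time in long closures point toward desensitization or the analysis.

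The third possibility is sampling. These receptors switch between gating modes over seconds to minutes, so aim for at least ten minutes from patches with no double openings. Plot the eight values individually, because a tight group near 0.25 suggests a systematic difference, while a wide spread suggests short records or miscounted channels.

Should the gap survive all that, sequence both plasmids and compare the species, tags and GluN1 splice variant with those in the paper. If they match, ask the authors for a sample recording to run through your analysis, and use your own wild-type value as the control for comparisons.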